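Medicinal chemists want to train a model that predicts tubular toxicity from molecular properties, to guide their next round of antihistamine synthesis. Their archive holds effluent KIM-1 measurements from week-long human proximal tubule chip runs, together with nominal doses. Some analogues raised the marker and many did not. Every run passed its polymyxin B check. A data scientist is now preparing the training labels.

Most people would first label every flat analogue nontoxic. To see why that fails, trace how a positive arises. The compound must reach the cells, injure them, and thereby increase KIM-1 expression and shedding.

A flat record therefore has three possible origins: poor delivery, no injury, or injury without extra release. The last can persist at tenfold a cell-killing concentration. Polymyxin B completes the chain only for itself, so it cannot distinguish these cases. A model trained on such labels could favor analogues that stick to plastic or kill silently. How often that happens is unknown, as the evidence is slight.

Separating three origins takes two further measurements. Rerun the flat analogues with controls, and perform live/dead and nuclear staining in the chips at each dose. Compute viability per chip as 100 × (nuclei − dead cells) / nuclei. Then establish exposure by LC–MS/MS of parent and metabolites in inlet medium, effluent and lysates.

Label excess death as injury. Assign "no detectable injury" only with negative direct measures and confirmed exposure. Mark the remaining flat records undetermined and withhold them from training.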